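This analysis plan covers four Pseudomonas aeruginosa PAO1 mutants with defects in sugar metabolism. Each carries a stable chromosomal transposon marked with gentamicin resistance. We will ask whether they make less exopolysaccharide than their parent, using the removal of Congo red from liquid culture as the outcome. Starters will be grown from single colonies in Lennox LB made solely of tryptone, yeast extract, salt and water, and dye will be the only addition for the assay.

Interpretation. Dye removal becomes ambiguous when LB contains gentamicin, which precipitates Congo red and sends it into the cell pellet, according to laboratory experience rather than controlled comparisons. In this study, the strains carry a resistance gene, but neither the starter broth nor the assay broth contains the drug. We will therefore read dye loss as binding in the usual way.

Cultures. Independent starters of each mutant and the parent will be inoculated at matched density into Lennox LB with 40 µg/mL Congo red. Each run will include the two standard references. Uninoculated dye medium defines how much dye is available, and a parental culture without dye gives the absorbance contributed by the broth and bacterial products. All tubes will stand at 37°C for 3 days without shaking.

Measurement. We will homogenize each culture by vortexing and pipetting, centrifuge it at 14,000 g for 5 minutes and record the OD490 of the supernatant. The references will be processed identically.

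Calculation. Let S be the sample reading, W the reading from the dye-free parent and M the reading from uninoculated dye medium. The dye remaining in solution is represented by S − W. The outcome for each culture is then:

Percentage bound = 100 × [M − (S − W)] / M.

Comparison. The independently grown culture will be the unit of analysis, so repeated readings of one supernatant will be averaged first. We will plot every culture's value and estimate the difference between each mutant and the parent, with confidence intervals adjusted for the four comparisons.

Decision. The assay will proceed in the media as specified. Any mutant whose interval for the difference lies wholly below zero will be reported as binding less Congo red, indicating reduced exopolysaccharide.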